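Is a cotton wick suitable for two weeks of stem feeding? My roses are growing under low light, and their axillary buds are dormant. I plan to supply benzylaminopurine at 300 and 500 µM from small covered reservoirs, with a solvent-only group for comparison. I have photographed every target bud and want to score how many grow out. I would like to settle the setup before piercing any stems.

Use the wicks as planned. They are a suitable way to supply this cytokinin, and both doses lie within the usual range of 50–500 µM.

Wicks run into trouble with concentrated sugar, which at roughly 300 mM or higher can crystallize on the cotton even when protected from drying. That calls for immersing a cut leaf stalk directly in the solution. Your concentrations are micromolar, however. Even the stronger one is six hundred times more dilute in molar terms, and you are feeding no sugar, so there is no reason to cut up a leaf.

Make a 0.5 mm hole through the stem about 5 mm beneath the target node and draw the wick through. Keep its end in the reservoir, cover the exposed cotton, and refill as needed. Pierce and thread your comparison plants in the same way, with the same solvent concentration, so that wounding cannot explain a difference. Cultivars may vary in their response, so report yours and the light level along with the proportion of buds that grow.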